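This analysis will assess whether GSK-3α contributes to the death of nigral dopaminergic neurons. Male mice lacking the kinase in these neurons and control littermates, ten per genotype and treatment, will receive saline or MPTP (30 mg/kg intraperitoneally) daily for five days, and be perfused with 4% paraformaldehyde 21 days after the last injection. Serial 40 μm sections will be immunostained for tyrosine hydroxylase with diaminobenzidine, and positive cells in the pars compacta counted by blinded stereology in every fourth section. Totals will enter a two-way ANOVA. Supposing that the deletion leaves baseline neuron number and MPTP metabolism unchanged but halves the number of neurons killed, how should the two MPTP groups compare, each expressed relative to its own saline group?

The main thing to weigh is that you are counting TH-positive cells as a stand-in for living neurons. MPTP can suppress TH in neurons that survive, and any that fall below detection would be scored as dead. If both genotypes had a similar pool of these cells, protection would look weaker. For example, true losses of 40% and 20%, with another 20% of the original population unstained in each, would read as 60% and 40%.

Distortion on that scale needs many neurons to remain essentially unstained at perfusion. That is a real concern in the first days after dosing, but you are waiting 21 days, by which time the lesion from this regimen has largely stabilized and TH in surviving cell bodies has substantially recovered. Amplified diaminobenzidine staining also lets you count a neuron with reduced TH just as you would a dark one. Some residual undercounting is possible, but it is unlikely to erase a twofold difference in death. A Nissl counterstain counted in the same sections would confirm this cheaply.

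Surviving neurons may also shrink, which would bias simple profile counts. Optical fractionator stereology counts each cell once regardless of size, so this should matter little.

You should therefore expect the knockout MPTP group to show about half the fractional loss seen in the control MPTP group. As a rough illustration, if controls fall to 60% of their saline count, knockouts should retain about 80% of theirs, and if controls fall to 70%, knockouts should retain about 85%. The saline groups should match, and the protection is tested by the genotype by treatment interaction in your ANOVA.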